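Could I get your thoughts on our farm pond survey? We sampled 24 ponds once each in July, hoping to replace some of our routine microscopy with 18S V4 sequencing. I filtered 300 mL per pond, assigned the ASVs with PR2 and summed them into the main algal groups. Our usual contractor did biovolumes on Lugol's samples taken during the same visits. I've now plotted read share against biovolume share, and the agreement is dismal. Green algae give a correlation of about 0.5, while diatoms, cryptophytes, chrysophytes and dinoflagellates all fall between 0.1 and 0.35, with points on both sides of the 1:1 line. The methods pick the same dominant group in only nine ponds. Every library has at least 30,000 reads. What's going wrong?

Most likely nothing failed in the sequencing. Read share is often a poor proxy for biovolume share, because 18S copies per unit biovolume vary widely even within groups. Different ponds hold different species, so the bias changes direction, and one copy-rich dinoflagellate distorts every other percentage. More reads won't help, but I'd check three fixable problems.

First, the two totals may cover different organisms. Remove cyanobacteria from the biovolumes, and animals, fungi, ciliates, land plants and known colourless flagellates from the reads. Drop euglenoids from both, since common V4 primers recover them poorly, and set aside picoalgae the contractor couldn't count. Then recalculate the shares. A clear improvement means mismatched coverage was part of the trouble. Colourless cryptophytes may remain under algal names, so where cryptophyte reads stay too high, count cells with and without plastids next visit, using a fluorescent cryptophyte probe (CARD-FISH).

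Second, the microscopy may be noisy, since a few large cells or colonies can dominate biovolume. Ask for the raw counts and whether cell sizes were measured. Have five or six samples recounted blind, to at least 400 units with a whole-chamber scan for large forms. Poor repeatability limits any agreement you can expect.

Third, the samples may not match. This is the quickest check: see whether distinctive genera such as Ceratium or Synura occur in the same ponds in both datasets. If they match the wrong ponds, audit the labels and plate map. Separate dips can also differ greatly, because flagellates form layers in July.

Look at the differences in percentage points too, since groups that vary little will correlate poorly regardless. With 24 ponds, a correlation of 0.3 has a 95% interval of roughly -0.1 to 0.6, so I wouldn't rank the groups.

Next time, split one well-mixed, depth-integrated sample between the methods, with duplicates at six ponds. If duplicates agree but the methods still don't, keep microscopy for biovolume and use 18S for detecting taxa. For cheaper group-level monitoring, trial HPLC pigments or a multispectral fluorometer, both of which also cover cyanobacteria.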